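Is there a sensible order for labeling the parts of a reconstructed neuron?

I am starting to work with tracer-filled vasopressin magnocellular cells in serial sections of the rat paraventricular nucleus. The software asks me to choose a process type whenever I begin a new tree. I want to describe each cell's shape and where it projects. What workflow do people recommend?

People usually tag one axon and default to dendrite thereafter, which mislabels any further axon-like processes these cells have. Use a placeholder until you have traced each tree completely, including offshoots of proximal dendrites. Sustained caliber over long distances, profuse fine beaded branching or vesicular glutamate transporter 2 supports "axon-like," whereas mere beading does not. Keep independent axons, collaterals and doubtful beaded processes in different columns. Where staining stops at a myelinated tract, search beyond it and flag any link as inferred. The evidence is limited, so verify each origin through focus.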